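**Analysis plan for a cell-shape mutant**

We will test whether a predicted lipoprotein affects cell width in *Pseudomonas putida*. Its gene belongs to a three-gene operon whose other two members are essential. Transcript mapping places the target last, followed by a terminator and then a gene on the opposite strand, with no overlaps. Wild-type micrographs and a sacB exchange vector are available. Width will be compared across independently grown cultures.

We will make a standard unmarked in-frame deletion. Such alleles can fail when essential genes lie downstream and lose an internal promoter or a stable transcript, which is the suspected difficulty at lbcA-lolB-ipk. That arrangement can justify a retained, co-oriented cassette with its own promoter. Here both essential genes precede the target, so a cassette would have nothing downstream to sustain. We will counterselect on sucrose, expect up to about half of the segregants to be mutant, confirm the deletion by PCR, and test any width difference by complementation.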